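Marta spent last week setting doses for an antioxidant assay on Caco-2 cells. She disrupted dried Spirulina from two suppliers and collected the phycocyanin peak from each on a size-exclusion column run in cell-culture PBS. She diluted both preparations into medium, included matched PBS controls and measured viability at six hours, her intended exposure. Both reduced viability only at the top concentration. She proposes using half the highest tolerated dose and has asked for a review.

Go ahead with the proposed dose, and confirm viability on the assay plates as usual.

A tolerance limit from dried algae deserves suspicion when the powder has been homogenised and the crude lysate put straight onto cells. Growth-medium residues, possibly salts, then travel with the extract through centrifugation and sterile filtration and can make it seem far more toxic. For such extracts, the remedy is to wash the intact biomass twice in isotonic medium before disrupting it.

Marta's test material, however, is a protein peak from a size-exclusion column. Salts and other small solutes elute well after phycocyanin, so her protein has already been separated from them and transferred into PBS. Her matched controls account for that buffer and for the dilution of the medium. Returning to the powders to wash them would cost time and could lose soluble phycocyanin from cells cracked during drying.

Her titration also covers the exposure she intends to use. She can read the curves at face value as the tolerance of these two preparations and start the antioxidant assay.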